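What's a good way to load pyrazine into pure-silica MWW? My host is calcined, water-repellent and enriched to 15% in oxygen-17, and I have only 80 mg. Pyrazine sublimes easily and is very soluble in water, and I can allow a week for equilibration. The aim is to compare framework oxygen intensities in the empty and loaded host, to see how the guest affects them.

Best answer: Think about whatever carries the guest in, because a carrier can share an element with your label. It's easy to assume that a solvent which the host repels is just a bystander. Yet a small amount, passing in and out and splitting bonds that afterwards heal, can gradually replace the host's atoms without changing its architecture.

If you load from aqueous solution, water could do that to your framework oxygen. The loaded sample would give a weaker signal, and you might blame broadening or relaxation caused by pyrazine when the nuclei had simply left.

Water repellence gives pure-silica zeolites no immunity, even when silanols are undetectable. In the frameworks for which there are figures, a week of stirring at room temperature replaces about 10–50% of the oxygen, and diffraction may barely register it. Treat MWW as suspect, though its rate is unknown to me. Dehydrate the host and load it from dry pyrazine vapour in a sealed, evacuated tube, practising first on unlabelled material. Should you need the solution route, take a small portion through the same time, agitation and drying in water alone. A fall in its short-flip-angle oxygen-17 intensity per milligram would reveal loss that has nothing to do with the guest.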